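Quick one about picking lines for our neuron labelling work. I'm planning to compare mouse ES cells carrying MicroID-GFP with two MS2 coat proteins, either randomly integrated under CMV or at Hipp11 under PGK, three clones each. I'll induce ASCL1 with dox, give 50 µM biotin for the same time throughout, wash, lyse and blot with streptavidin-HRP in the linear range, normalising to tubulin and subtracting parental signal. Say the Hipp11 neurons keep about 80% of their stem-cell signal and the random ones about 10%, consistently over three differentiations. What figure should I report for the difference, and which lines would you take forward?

The thing that jumps out is that promoter and integration site change together. CMV is prone to silencing as mouse ES cells differentiate, so the loss could come from the promoter, the surrounding chromatin or both. That would matter if you wanted to claim that Hipp11 itself protects expression, or that the result holds for other ligases. But you're choosing between two complete designs carrying the same enzyme, and whichever part is responsible comes with the line you pick. You don't need a promoter swap to make that decision.

I'd report that Hipp11-PGK lines retained about 80% of their stem-cell biotinylation signal after neuronal induction, against about 10% for randomly integrated CMV lines, which is roughly eightfold better retention. Calculate the neuron-to-stem-cell ratio for each clone, average its three differentiations, and show the three clone values per design. Take the confidence interval from the log ratios, with clone as the replicate. Give both percentages alongside the fold difference, since a small shift in that 10% moves the ratio quite a bit, and keep the word "retention" because each line is being compared with its own starting level.

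With matched labelling, a linear blot and agreement across clones and differentiations, that's a convincing difference. Take the Hipp11-PGK lines forward, using one with a strong neuronal signal as your main line and keeping the other two for confirmation.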